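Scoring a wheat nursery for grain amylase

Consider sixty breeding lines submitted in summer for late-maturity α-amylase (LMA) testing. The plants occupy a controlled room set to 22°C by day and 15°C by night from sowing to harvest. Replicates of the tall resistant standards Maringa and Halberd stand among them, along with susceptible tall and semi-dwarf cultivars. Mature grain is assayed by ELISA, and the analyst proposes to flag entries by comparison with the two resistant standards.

A standard is suitable if it stays low under the conditions actually used. Maringa and Halberd owe their resistance to LMA-1 alleles on chromosome 7B, and such wheats can express LMA when raised warm and then abruptly cooled during grain filling. Screens of that design need negatives verified to stay low after shock, usually cultivars such as Hartog and Janz. Reports of the effect are mixed, so anyone adopting a shock should compare treated and untreated standards locally.

This nursery experienced one cool regime throughout. The summer date is irrelevant, because the plants had neither a warm phase nor a shock, and the analyst's proposal is sound.

First confirm that the standards read low and the susceptible cultivars clearly higher. Then take logarithms of the standards' optical densities and set the threshold at their mean plus three standard deviations, a convention that each laboratory should validate. Flag entries whose log readings exceed it. The regime is cool enough for susceptible semi-dwarfs to express LMA, so both height classes can be scored.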